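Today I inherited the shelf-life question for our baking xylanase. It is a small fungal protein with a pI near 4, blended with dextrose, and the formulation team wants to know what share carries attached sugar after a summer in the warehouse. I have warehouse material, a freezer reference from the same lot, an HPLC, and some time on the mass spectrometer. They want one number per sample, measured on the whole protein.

A boronate column will catch the sugar adducts, but I will be counting everything it retains. The customary 250 mM ammonium acetate, or added magnesium, can make unmodified acidic protein adsorb and inflate my answer. Salt is therefore my first decision.

After size exclusion cleanup, I'll load in plain 100 mM ammonium acetate, pH 8.6, which should still hold most glycated molecules. That figure has a narrow evidence base, so I'll run both samples above and below it, going as low as repeatable peaks allow to minimize binding of the freezer reference.

I also need everything back off the column. I'll elute with 400 mM sorbitol in the same buffer and check that a stronger solution recovers nothing extra.

My number is bound area divided by bound plus flow-through area, blank-corrected at 280 nm. I'll label it apparent glycation and list the reference beside it.

Could I still be fooled? Adducts (+162 Da) might escape, or unglycated storage variants might bind, so I'll get intact masses on both fractions.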